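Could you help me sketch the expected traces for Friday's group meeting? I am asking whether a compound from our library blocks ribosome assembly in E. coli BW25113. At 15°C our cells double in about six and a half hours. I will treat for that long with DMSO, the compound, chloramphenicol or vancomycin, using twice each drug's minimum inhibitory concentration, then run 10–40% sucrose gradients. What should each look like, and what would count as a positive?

Draw 30S, 50S and 70S peaks for DMSO. For vancomycin, draw those three plus a feature near 40S, possibly caused by lysis. Leave its height open, because the effect is sparsely documented and your own control must confirm it. For chloramphenicol, expect abnormal particles, probably from a shortage of ribosomal proteins.

True large-subunit precursors also run near 40S, so an extra endpoint peak cannot count as a positive. Gather this evidence instead.

First, establish early onset. Supply [14C]-uridine with each treatment and collect at roughly 4, 60 and 390 minutes, reading counts and A260. Watch turbidity and RNA leakage, and rely on samples preceding lysis or a vancomycin peak.

Second, examine the contents. Compare immature/total rRNA with the same DMSO fractions by primer extension, and seek RbfA or DeaD by mass spectrometry.

Third, show maturation. Remove the compound and chase for three hours with 1000-fold excess unlabeled uridine. Chase DMSO cells too, since leftover label keeps entering ribosomes for about half an hour.

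Claim direct inhibition only if bulk translation, cell-free translation and ribosomal protein synthesis also survive inhibitory doses.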